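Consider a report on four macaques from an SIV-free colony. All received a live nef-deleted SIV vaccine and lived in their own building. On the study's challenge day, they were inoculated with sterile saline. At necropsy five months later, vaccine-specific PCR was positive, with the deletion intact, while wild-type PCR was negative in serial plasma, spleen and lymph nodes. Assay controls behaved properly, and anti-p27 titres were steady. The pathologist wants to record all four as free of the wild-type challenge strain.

Should we sign that off? Think about when a negative PCR misleads us. A vaccinated animal meets wild-type virus, some cells become infected, and the immune system suppresses or clears the infection. Months later, there may be too little nucleic acid to find. For such an animal, we would use the protein missing from the vaccine as a marker. We would test lymph node T cells against Nef peptides unique to the challenge virus and stain spleen for wild-type Nef. Animals with only those traces would be reported apart from both the viraemic and the wholly negative ones.

Now look at what these four received on challenge day. It was saline, and they were housed by themselves. They never met the challenge virus, so there was no such infection for them to suppress. Their history and their PCR results agree, and further assays are unnecessary for this report.

So yes, we sign. Record them as vaccinated, mock-challenged and negative for wild-type virus, just as the pathologist proposes.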